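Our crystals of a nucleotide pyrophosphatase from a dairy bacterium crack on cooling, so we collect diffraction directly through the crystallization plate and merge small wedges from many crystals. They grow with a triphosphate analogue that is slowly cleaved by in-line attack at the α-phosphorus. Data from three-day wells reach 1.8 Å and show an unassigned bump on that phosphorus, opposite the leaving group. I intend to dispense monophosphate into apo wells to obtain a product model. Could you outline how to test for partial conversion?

Your most valuable sample will be a duplicate analogue plate that has been allowed to run its course. Collecting through the plate leaves the chemistry unchanged: attack inverts the phosphate, and the resulting product may keep its new oxygen where your bump is, even with no metal or leaving group in view. Dispensed monophosphate can take up a relaxed position instead. With only that model, a real mixture could fail to fit and look like a pentacovalent species.

Set up the duplicate with your original recipe and keep it sealed. Extra analogue could reload the sites.

Sacrifice a few drops over time to estimate the first-order rate constant k. Conversion reaches about 95% at 3/k, so a rate of 0.3 per day would mean ten days. The crystals may run at another speed, so shoot unexposed wells at several ages and merge each age separately.

Call an age complete only when its omit map has lost the β- and γ-phosphates but retains a distinct monophosphate. Use phosphorus anomalous signal too, if your wedges provide it. This prevents you from assuming the answer.

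Refine the protein without ligand, then place the phosphate from the omit density alone. Verify it in independent groups of crystals.

Run your dispensing experiment as the comparison. Lay both product models over the three-day structure and look for an oxygen in the bump. If the models coincide, use either. Pose retention is documented for only one enzyme, and yours could relax or release its product before you measure it.

Finally, fit the three-day data with substrate at q and aged product at 1 − q, holding each phosphate tetrahedral. Get q from the leaving group, assuming it exits once cleaved. Since a five-coordinate model might fit just as well, also check for leaving-group density below that of the α-phosphate, excessive leaving-group B-factors at full occupancy, and weakened attacking water.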